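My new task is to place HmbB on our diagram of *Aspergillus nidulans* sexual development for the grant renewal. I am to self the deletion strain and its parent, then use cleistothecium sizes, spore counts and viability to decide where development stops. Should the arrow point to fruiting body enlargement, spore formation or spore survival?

First I'll pour deep plates, with 40–45 mL of complete medium per 9 cm dish, and leave them unsealed. Then I'll search the colony perimeter, where a few mutant cleistothecia attain normal size. Taped or ordinary unsealed plates give only barren or tiny, spore-poor ones, which would tempt me to draw an absolute block in enlargement. Depth might act through oxygen or through water and nutrients, so neither goes on the diagram. I expect poor viability even in the large cleistothecia, and I'll plate thousands of their spores before placing any arrows.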